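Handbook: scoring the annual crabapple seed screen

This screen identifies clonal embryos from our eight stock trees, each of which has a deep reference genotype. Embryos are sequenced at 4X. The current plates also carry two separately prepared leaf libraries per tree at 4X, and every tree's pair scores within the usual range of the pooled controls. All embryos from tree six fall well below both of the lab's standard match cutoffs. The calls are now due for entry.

Low scores arise from sexual reproduction or, in some genotypes, from background error that makes a mother mismatch even herself. Here every tree's own shallow libraries score normally, so proceed as usual.

1. Apply the shared cutoffs, because all eight baselines agree with the pool.
2. Enter tree six's embryos as likely outcrossed, because they fail both cutoffs while her own DNA behaves normally.
3. Check borderline calls in other families by routine flow cytometry, because about 5% of true clones miss each cutoff by design.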